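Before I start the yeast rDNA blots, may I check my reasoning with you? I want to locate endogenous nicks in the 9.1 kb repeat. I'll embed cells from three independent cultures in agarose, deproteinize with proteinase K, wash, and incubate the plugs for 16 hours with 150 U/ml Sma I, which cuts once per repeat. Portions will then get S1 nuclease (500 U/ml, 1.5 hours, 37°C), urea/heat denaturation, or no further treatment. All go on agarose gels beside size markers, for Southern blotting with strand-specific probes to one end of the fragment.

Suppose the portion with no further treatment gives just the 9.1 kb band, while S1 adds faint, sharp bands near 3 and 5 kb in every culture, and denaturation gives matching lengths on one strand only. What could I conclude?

You could conclude that some molecules carry site-specific nicks on one strand after digestion, but not yet that those nicks existed in the cells.

The mapping logic is sound. S1 cuts opposite a nick, denaturation reveals which strand is interrupted, and the single 9.1 kb band argues against existing double-strand breaks. What makes me hesitate is that every portion has spent 16 hours with plenty of Sma I. Could the enzyme have made the nicks? Restriction enzymes can act slowly at sites differing by one base from their recognition sequence, often cutting just one strand. A 9.1 kb repeat should contain dozens of such sites, and faint bands need only a small fraction of molecules nicked at the most susceptible ones.

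That would give precisely your pattern: sharp, strand-specific bands that are invisible without S1 or denaturation. They would also recur in every culture, since the sequence and digest are the same.

I'd therefore digest parallel plugs with an unrelated single-cutter and see whether the nicks map to the same positions in the repeat. I'd also put nick-free cloned or amplified rDNA through the identical Sma I treatment, and try less enzyme for less time. Bands that appear in that control, or grow with digestion, point to Sma I. Sites that persist with either enzyme and are absent from the control would be good candidates for endogenous nicks.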